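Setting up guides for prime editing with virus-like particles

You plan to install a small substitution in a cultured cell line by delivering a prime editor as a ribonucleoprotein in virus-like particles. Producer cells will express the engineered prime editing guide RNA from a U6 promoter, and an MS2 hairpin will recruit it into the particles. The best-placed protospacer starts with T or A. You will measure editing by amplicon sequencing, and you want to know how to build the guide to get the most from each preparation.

Use the native 20-nucleotide spacer as your default. Routine U6 cloning puts a G in front of any spacer that lacks one, giving 21 nucleotides with a first base that usually mismatches the target. In these particles, that mismatched G lowers editing roughly three- to fivefold at some targets. Where it does, the native spacer edits better despite starting with T or A. The loss varies by target and the range comes from very few sites, so measure it at yours.

1. Copy the 20 nucleotides immediately upstream of the PAM, leaving the 5′ end as it is.
2. Build a second guide with position 1 replaced by G and positions 2–20 unchanged. Limited evidence puts this about level with the native spacer.
3. Inspect the vector, cloning overhang and software output. Any of them can supply a G you did not intend.
4. Build the G-extended guide as a comparator. Produce and concentrate all three particle preparations identically and in parallel.
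5. Treat cells with a replicated dose series at matched volumes, and collect DNA at 72 hours.
6. Divide correctly edited, indel-free reads by all aligned reads. Compare the designs below saturation, because a plateau can hide a difference.

If all three edit poorly, transfect some recipient wells with guide plasmid and others with editor plasmid, 24 hours before adding particles. Compare both with wells given particles alone. If only the guide plasmid rescues editing, guide supply is limiting, although this does not tell you whether the fault lies in loading, delivery or lifetime.

Carry forward whichever 20-nucleotide design edits better. Choose the extended guide only if it beats them by more than the scatter between replicates.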